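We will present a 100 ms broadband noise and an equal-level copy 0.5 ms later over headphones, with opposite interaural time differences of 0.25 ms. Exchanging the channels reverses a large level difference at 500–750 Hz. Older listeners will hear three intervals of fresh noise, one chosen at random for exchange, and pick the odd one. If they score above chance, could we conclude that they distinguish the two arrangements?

The proposal describes a self-overlapping sound by one band, which is risky whenever other bands disagree and a direction is being inferred. At this delay the level differences alternate, and listeners generally hear the leading side although the quoted band favors the lag. Emphasis on timing during envelope rises is probably responsible.

That may well happen here, but the task scores only which interval differs. Exchanging channels mirrors every spatial cue, so the odd interval is the same whether a listener follows the lead or the lag. The conclusion names neither a side nor a cue. Test performance against one in three as usual, and report reliable success as discrimination.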